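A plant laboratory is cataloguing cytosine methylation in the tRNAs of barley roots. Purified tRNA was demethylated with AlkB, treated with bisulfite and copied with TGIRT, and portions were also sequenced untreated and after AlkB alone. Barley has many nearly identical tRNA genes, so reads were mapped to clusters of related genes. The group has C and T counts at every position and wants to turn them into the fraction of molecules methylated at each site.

Start from the molecules that can produce a C read. At a given position, suppose a share f of the cluster's transcripts encode C and the rest encode U.

The first group reads as C when its cytosine resists conversion. Call that fraction m, so the group contributes f·m.

It is tempting to suppose that the second group gives only T. However, TGIRT often inserts G opposite certain modified uridines, notably acp3U at positions 20, 20a and 20b, and AlkB leaves that modification in place. If these transcripts read as C at rate e, they contribute (1−f)·e. Neglecting other miscalls:

R = C/(C+T) ≈ f·m + (1−f)·e

m ≈ [R − (1−f)·e]/f

The familiar dilution correction, R/f, is the special case where e is negligible. If f were 0.25 and e were 0.2, a wholly unmethylated site would retain 15%, which that correction would inflate to 60%.

The equation dictates the work:

1. List the base each expressed member encodes, and flag positions that mix C and T.
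2. Obtain f from the AlkB-only library, sorting reads by differences elsewhere in the molecule. Sorting by the queried base would count misread uridines as cytosines.
3. Obtain e from the U-encoding reads in that library. If members cannot be separated, look for the signature in clusters encoding only U there. Measure it yourself, since it varies with enzyme and conditions.
4. Compare with the untreated library. Mismatches at U that survive AlkB suggest acp3U, while mismatches at C that disappear suggest m3C.
5. Accept m5C only where independently assigned C-encoding reads retain C, or R clearly exceeds (1−f)·e.
6. Check the location. Established sites include 34, 38, 48–50 and 72. Runs in other stem positions suggest incomplete conversion, and 5′ retention can come from trimming leading Ts.

Report a mixed position 20 that fails as probable misincorporation at a modified uridine. Identifying acp3U itself needs independent evidence, such as mass spectrometry.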